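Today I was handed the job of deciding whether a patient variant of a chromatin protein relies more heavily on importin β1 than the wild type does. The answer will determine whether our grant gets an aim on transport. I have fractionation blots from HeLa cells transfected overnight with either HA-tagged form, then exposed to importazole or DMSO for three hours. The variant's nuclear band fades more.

That difference could just reflect less protein. Importazole can shrink the whole transiently expressed pool in three hours, cytosol included, even while blocking import. Before drafting anything, I will repeat this with a non-nuclear HA control under the same promoter. For each form, I will divide the fraction of nuclear signal retained by the fraction of cytosolic signal retained. Only ratios consistently below one, with nuclear loss beyond the control's general decline, deserve comparison. Since that decline is not universal and could differ among my three constructs, I will check each in unfractionated lysate, with and without drug.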